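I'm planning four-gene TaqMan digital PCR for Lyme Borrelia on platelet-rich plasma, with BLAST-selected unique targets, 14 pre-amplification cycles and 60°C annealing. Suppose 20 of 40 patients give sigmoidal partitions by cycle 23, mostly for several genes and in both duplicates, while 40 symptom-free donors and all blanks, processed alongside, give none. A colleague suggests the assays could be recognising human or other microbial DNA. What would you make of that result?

Let's draw what a false signal would need. In each assay, two primers and a probe must all bind within a short stretch of DNA. BLAST selection makes that unlikely, though databases are incomplete and 14 pre-amplification cycles give mispriming some extra opportunity. A misprimed product still usually lacks the probe site, so it stays dark.

Suppose we blame human DNA. Our 40 donors supply that too, in the same kind of plasma, and none is positive. Illness might raise circulating DNA, but we would need it to take several independent assays from complete silence to reproducible amplification. That is a poor fit.

Now we try another microbe, carried only by patients. The donors can't exclude this, but the agreement between genes largely does. One accidental match is conceivable, whereas several matching primer and probe sets point to Borrelia itself. A relative such as B. miyamotoi might cross-react at conserved genes, but would hardly explain a Lyme-specific target such as ospA.

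We should also consider amplicon carryover, since opening pre-amplified tubes could spread all four targets together. But that would have to hit 20 patients, mostly in both duplicates, while missing every donor and blank handled alongside them. Nor is cycle 23 suspiciously early, because a single template in a tiny partition is already fairly concentrated.

So we would read this as real detection of Lyme Borrelia DNA in about half the patients, with cross-recognition very unlikely. The multi-gene, duplicate-positive samples are the firm calls, and any isolated single-gene signals remain provisional. Sequencing a few products would confirm their identity for your colleague, but the assay needs no redesign. We would claim the presence of DNA, which by itself does not establish living organisms.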